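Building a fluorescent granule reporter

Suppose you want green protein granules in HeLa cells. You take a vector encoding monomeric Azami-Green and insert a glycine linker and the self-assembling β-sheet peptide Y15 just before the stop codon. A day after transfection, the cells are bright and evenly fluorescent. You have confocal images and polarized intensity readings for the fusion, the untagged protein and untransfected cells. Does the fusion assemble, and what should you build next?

First, move the tag. Y15 can assemble poorly at the extreme C-terminus, so rebuild as start, Y15, short glycine linker, protein, stop. If the tag must follow the protein, add an HA epitope between Y15 and the stop. Evidence for this rule is thin and the mechanism is unknown, so compare both layouts with your original at matched expression.

Second, do not judge assembly from images alone. Visible puncta appear to require the cargo's own oligomerization, so a monomer can cluster yet look diffuse. Subtract untransfected-cell background from the parallel (I∥) and perpendicular (I⊥) intensities, then calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects detector bias. Energy transfer between clustered fluorophores lowers r. Diffuse cells with r well below the untagged value probably hold clusters too small to resolve, whereas unchanged r suggests failed assembly. Confirm by pelleting lysates, including a control with a central proline in the tag.

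For robust granules, use Y15-tagged tetrameric Azami-Green as a scaffold and co-express any tagged monomers you want to recruit.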